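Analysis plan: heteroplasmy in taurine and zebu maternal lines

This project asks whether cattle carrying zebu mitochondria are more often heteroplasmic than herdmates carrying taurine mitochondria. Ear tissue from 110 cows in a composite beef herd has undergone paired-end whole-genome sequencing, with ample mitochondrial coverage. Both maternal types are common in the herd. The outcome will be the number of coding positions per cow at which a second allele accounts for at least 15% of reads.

The conventional analysis aligns every cow to the standard taurine mitochondrial genome, which could manufacture the zebu excess we are testing for. Distance from the reference can inflate mixed calls even at high coverage, with stringent mapping quality and our 15% threshold. We will therefore take each cow's outcome from an alignment to her own maternal lineage.

A preliminary coding-region tree will classify all cows, however many mixed sites they show. We will choose one complete, basal mitogenome per lineage, screening out gaps, nonsense variants, clustered reversions and long private branches. Every cow will be aligned to both in separate, identically configured runs.

Within each lineage, signed-rank tests will compare mixed and missing counts across references. Deterioration in both directions on the opposite reference will indicate bias, whose size in cattle we cannot assume.

A rank-sum test of matched counts will address the main question. We will repeat it without cows exceeding the upper quartile by more than 1.5 interquartile ranges, setting limits by lineage if distributions differ, and report both. A vanished difference will suggest an artifact without establishing equal true heteroplasmy.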